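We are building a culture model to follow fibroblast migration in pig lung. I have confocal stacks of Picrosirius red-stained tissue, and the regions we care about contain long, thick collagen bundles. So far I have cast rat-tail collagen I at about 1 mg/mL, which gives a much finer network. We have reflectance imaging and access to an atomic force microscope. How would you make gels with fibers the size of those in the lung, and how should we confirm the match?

The fiber dimensions in a collagen gel image depend on how crowded the solution was during assembly. You might expect crowding to multiply nuclei and refine the mesh, but polyethylene glycol (PEG) at high fractional volume occupancy (FVO) makes fibers longer and thicker. For lung, choose 8 kDa PEG at 100% FVO. The customary remedy, gelling at 4 °C, will probably leave you short of tissue-sized bundles.

1. Extract fiber widths and lengths from your lung stacks by ridge detection.
2. Calculate the final PEG concentration in mg/mL as FVO × M / (2.52 × R³), with FVO as a fraction, M in g/mol and hydrodynamic radius R in nm. Entering 1, 8000 and 2.5 gives about 200 mg/mL. Because the radius is cubed, pilot concentrations on either side.
3. Dissolve PEG in PBS at double strength, about 400 mg/mL.
4. Prepare 2.25 mg/mL collagen neutralized to pH 7.5 and combine it with an equal volume of that stock, giving about 1.1 mg/mL. Add any cells you want embedded now.
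5. Cast the gels and hold them at 37 °C for an hour.
6. Remove soluble PEG with two PBS washes, then add medium and seed.
7. Make a fine-fibered control using 400 Da PEG, which crowds little, at matched osmotic pressure.
8. Image by reflectance and apply the analysis from step 1. The field edge cuts off long fibers, and resolution limits the smallest widths.

If the bundles overshoot, increase PEG size while keeping FVO constant. Expect intermediate fibers at 35–300 kDa and short microfibers at 1000 kDa, perhaps because viscosity hinders assembly. Omitting PEG gives the finest network.

Measure stiffness before interpreting migration, since bundled gels can be around five times stiffer. Density and alignment may also differ from lung. These trends rest on one laboratory's rat-tail system, so verify them in your pilot and do not extend them to low occupancy or other crowders.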